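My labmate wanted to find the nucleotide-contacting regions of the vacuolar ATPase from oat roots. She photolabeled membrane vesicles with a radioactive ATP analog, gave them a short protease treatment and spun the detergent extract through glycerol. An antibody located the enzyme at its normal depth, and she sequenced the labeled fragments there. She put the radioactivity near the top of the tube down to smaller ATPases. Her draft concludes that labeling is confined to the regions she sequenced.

The word "confined" is premature. A proteolyzed enzyme can sediment normally while leaving a strongly labeled fragment up among those smaller ATPases, and an antibody follows only its own epitope. Little evidence exists on how often this happens, so she needs to look.

She should run all fractions and the pellet on gels, from samples labeled with and without excess ATP, and sequence the competable bands at every depth. She should also load a labeled digest of purified enzyme without centrifuging it, looking for bands her peak lacks. Until then, her conclusion covers only the fragments that stayed attached.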